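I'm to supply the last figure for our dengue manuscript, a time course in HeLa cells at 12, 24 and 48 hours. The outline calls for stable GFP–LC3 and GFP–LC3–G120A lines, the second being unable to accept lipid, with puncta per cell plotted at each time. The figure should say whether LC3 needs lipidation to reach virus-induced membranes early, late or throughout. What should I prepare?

The outline is two cell lines short. Dengue leaves G120A mostly diffuse in wild-type HeLa, so I'd get a low curve and be tempted to caption it "required throughout". But in infected cells lacking ATG5, both the mutant and normal LC3 form puncta with no lipidation available. That's established for this virus and cell type, so I'll build the knockouts in now.

I need each reporter in an ATG5 knockout and in its parent, sorted to equal brightness. Before making them, I'll verify that chloroquine at 50 μM brings up no LC3-II band in the knockout. Starving all four for two hours gives me a control in which only parental GFP–LC3 should gain puncta.

Every line needs an uninfected partner at every time, so I can plot infected minus mock. I also need antibodies against p62 and a marker of the viral membranes, because p62 piles up without ATG5 and binds G120A.

The figure will have four curves. Wherever both knockout curves rise and the puncta sit on viral membranes, I'll write that recruitment in those cells proceeds without lipidation.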